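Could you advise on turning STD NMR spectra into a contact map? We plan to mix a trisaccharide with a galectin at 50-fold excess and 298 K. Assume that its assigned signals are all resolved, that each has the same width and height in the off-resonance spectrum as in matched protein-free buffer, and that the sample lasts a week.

Overlap is the usual worry with sugars, but your signals are resolved. A subtler issue is that you will infer contact from a signal that needs more than contact, and such readouts can miss real positives. Gut bacteria, for instance, can persist in mice while faecal cultures stay negative, for unknown reasons.

STD needs a visible line. A binding residue can broaden until it gives none, probably through exchange between free and bound states, and percentages must then yield to a qualitative reading.

Your lines, however, are unchanged by protein, so nothing has dropped out. Make the ordinary map. Calculate (I_off − I_on)/I_off for each proton, preferably take initial build-up slopes, and set the strongest to 100%.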